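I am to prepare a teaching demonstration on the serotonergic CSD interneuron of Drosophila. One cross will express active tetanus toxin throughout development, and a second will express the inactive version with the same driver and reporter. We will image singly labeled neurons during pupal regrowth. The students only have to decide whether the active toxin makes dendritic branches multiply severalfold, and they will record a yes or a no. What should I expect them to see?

My first thought is whether I can trust the baseline. The inactive toxin can slightly alter branching in this neuron when it is expressed through most of development. That rests on a passing observation in adults, and the cause is unknown. A control that moves the same way as the treatment shrinks the measured difference. I would therefore want reporter-only flies if I were chasing a subtle change, claiming that nothing changes at all, or publishing an exact effect size.

But the students are only looking for a severalfold increase. Arbors with the inactive toxin still look broadly normal, whereas the active toxin can raise dendritic branch number more than threefold during pupal regrowth. A slight shift in the baseline could neither create nor conceal a difference that large.

I expect obviously bushier dendrites with the active toxin. I will have the students count dendritic branch points separately from terminal ones, since the two can move in opposite directions. A third genotype would not change their answer, so I will set up the two crosses as planned.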